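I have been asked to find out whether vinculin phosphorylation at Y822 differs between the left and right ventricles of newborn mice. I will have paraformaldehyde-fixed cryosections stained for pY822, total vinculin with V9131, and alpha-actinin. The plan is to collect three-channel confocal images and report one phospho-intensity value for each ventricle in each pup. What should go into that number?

I must measure pY822 over whole cardiomyocytes, located by alpha-actinin, whether or not it overlaps total vinculin. In these hearts the phospho-stain is mainly cytoplasmic puncta, while V9131 marks adhesions. A vinculin mask would throw away much of the specific signal, and so would cleaning up the unmatched dots as background. To validate the stain independently, I will process newborn homozygous Y822F hearts alongside, since the puncta vanish when that residue cannot be phosphorylated. I will set my threshold from those sections and compare the ventricles on signal per cell area, counting both cytoplasm and junctions.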